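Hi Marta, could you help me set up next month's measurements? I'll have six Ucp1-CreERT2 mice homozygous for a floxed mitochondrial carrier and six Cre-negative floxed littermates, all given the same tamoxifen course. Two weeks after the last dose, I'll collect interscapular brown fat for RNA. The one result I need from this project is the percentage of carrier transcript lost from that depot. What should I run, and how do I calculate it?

Ordinary qPCR on those twelve samples will do it. I would ask for more if you were calling the driver specific to brown fat or explaining a whole-animal phenotype. That is because this driver, combined with Ai9, can give reporter recombination in a small share of choroid plexus cells, where target deletion is an open question. You want the transcript loss within the depot you are sampling, and that number holds whatever lies behind the brain signal.

Trim away the surrounding white fat consistently, extract RNA and treat it with DNase. Put at least one primer in a floxed exon, check amplification efficiency, and choose reference genes that are stable across genotypes.

For each mouse, subtract the mean reference Ct from the carrier Ct. Then subtract the control group's average from the Cre-positive group's average to get ΔΔCt. With efficiencies near 100%, the percentage lost is 100 × (1 − 2^(−ΔΔCt)).

Show the individual mice and a confidence interval, and call the result loss of bulk brown fat transcript. Go ahead with the animals you have planned.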